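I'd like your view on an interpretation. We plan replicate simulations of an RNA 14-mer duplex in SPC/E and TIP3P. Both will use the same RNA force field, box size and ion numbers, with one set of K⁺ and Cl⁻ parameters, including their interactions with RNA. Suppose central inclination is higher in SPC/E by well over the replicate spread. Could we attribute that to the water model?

Comparisons like this can mislead when changing the named component also replaces another, because either could then cause the difference. Usually each water brings its own ions, and the K⁺ paired with SPC/E binds the major groove and phosphates more, explaining most of the extra inclination.

That requires the ion parameters to differ, and yours are identical. Even a change in ion binding would be a consequence of changing the water.

So yes, you could attribute the difference to the water model, for this ion set and RNA force field. Run the two conditions as planned, average over the central ten pairs, and report the difference with its replicate uncertainty.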